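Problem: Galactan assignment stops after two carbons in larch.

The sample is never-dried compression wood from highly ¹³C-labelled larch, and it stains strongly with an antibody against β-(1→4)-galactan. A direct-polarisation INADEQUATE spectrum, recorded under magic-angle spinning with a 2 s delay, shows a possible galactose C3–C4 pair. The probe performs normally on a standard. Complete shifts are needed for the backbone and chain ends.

The usual response is to collect more scans or add water, but this assumes that the galactan is mobile, as in primary walls. In compression wood it is relatively immobile and disordered, even without drying. Its broad lines overlap cellulose, humidification is unlikely to sharpen them, and INADEQUATE remains fragmentary even with cross polarisation (CP).

Check: This picture rests on young pine of one species. For larch, compare 1D CP with direct polarisation at 2 s and 20 s delays. Keep INADEQUATE if sharp galactan signals are favoured at 2 s.

Remedy if the lines stay broad:

1. Acquire CP proton-driven spin diffusion spectra of compression wood and galactan-poor opposite wood under identical conditions. Mix for 30 ms to keep transfer mostly within residues.
2. Take slices through galactose C4 at 78.5 ppm (4-linked) and 69.5 ppm (terminal).
3. Calculate compression slice − k × opposite slice, initially choosing k to match cellulose at 89 ppm.
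4. Vary k, and accept only stable peaks that form a full galactose pattern.

Opposite wood contains some galactan, so these differences do not measure amounts.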